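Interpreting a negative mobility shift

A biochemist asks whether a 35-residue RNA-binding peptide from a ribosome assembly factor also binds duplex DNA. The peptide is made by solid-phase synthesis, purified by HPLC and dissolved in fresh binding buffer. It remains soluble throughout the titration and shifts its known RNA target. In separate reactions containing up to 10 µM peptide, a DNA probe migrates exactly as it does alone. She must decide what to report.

A missing DNA shift can mislead when an RNA-binding protein has been isolated from bacteria. Cellular RNA may accompany it even through denaturing purification and block DNA binding, so such preparations call for a comparison with and without RNase treatment. This peptide, however, was assembled chemically and has never been in a cell. There is no host RNA to remove, and adding RNase A would only introduce another protein capable of binding DNA.

The experiment should therefore be read in the ordinary way. Check that the free probe is clearly visible, and compare its intensity across the series with the DNA-only lane. Look for smearing or material in the wells, and repeat the titration with fresh dilutions. The shift of the RNA target already shows that the peptide is active.

If free DNA remains undiminished, report no detectable binding to this probe at up to 10 µM peptide, stating the buffer and gel conditions. That conclusion does not exclude binding to other sequences, or complexes too short-lived to survive electrophoresis.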